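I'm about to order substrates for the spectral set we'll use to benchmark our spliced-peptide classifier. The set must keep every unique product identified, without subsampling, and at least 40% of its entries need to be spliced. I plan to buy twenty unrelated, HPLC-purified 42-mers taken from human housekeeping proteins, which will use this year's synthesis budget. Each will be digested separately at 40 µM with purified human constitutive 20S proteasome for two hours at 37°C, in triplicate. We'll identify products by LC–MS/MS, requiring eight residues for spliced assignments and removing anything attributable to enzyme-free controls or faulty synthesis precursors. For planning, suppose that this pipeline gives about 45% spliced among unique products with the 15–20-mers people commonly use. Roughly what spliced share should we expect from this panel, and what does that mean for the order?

A 42-mer offers many more possible fragment pairings than a 15–20-mer, which makes it tempting to expect more than 45% spliced. But your set counts products abundant enough to identify, and most of those pairings will never get there. Each splice needs a peptide's free amino terminus to reach the acyl-enzyme intermediate before water does.

The substrate itself supplies such a terminus, so it is a splicing partner as well as something to be cut. Its ends also let a single cleavage produce a short, abundant partner, whereas an internal fragment needs two. Short substrates are rich in these opportunities. At the same 40 µM, your 42-mers supply the same concentration of original ends but about 2.4 times as much sequence. I would expect that extra interior to add detectable ordinary fragments readily, while spreading ligation over many individually rare products.

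As a rough model, suppose ordinary products increase 2.4-fold while detectable spliced products stay constant. Your 45 spliced and 55 ordinary products become 45 and 132, or 25% spliced. If spliced products rise by half, you get 34%. To reach 40%, they must nearly double.

That could happen, since longer substrates release more internal partners and may more easily give splices that meet your eight-residue minimum, but I wouldn't stake the budget on it. Synthesis errors are more common in 42-mers and can mimic splicing, though your precursor filtering already addresses them. Separate digests rule out splicing between different substrates. Triplicates improve detection of both classes, and twenty sequences will average out sequence effects without removing a shared length effect. Since you must keep every product, you couldn't repair a shortfall afterwards.

I would plan on roughly 30% spliced for this panel, with about 20–40% plausible. The number is only a mechanistic estimate, but I think missing your threshold is clearly more likely than meeting it.

Order 15–20-mers from the same proteins instead, where your 45% figure applies, and use the lower cost to buy more sequences. Because five points is a slim margin, digest an initial handful through the full pipeline before spending the rest.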